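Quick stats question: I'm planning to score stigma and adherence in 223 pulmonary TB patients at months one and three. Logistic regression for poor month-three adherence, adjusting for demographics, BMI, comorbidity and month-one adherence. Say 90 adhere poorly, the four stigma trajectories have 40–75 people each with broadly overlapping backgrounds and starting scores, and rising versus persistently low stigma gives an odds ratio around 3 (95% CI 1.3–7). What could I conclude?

Logistic regression compares stigma groups at the same covariate values, so it needs the groups to overlap. If background and month-one adherence nearly determined someone's trajectory, their effects would be hard to separate and the standard error would balloon. Your groups overlap broadly, and your interval implies a standard error of about 0.43 for the log odds ratio, close to the roughly 0.4 I'd expect from an unadjusted comparison of groups this size. Collinearity is therefore costing you little. Ninety events is also reasonable for around ten parameters.

You could conclude that patients with rising stigma had about three times the odds of poor month-three adherence compared with those whose stigma stayed low, after adjusting for earlier adherence and the other measured factors. The data are compatible with anything from a modest increase to a sevenfold one. Report it as an association, since stigma and adherence changed over the same period, and keep the word “odds”, because with 40% adhering poorly the risk ratio will be smaller than three.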